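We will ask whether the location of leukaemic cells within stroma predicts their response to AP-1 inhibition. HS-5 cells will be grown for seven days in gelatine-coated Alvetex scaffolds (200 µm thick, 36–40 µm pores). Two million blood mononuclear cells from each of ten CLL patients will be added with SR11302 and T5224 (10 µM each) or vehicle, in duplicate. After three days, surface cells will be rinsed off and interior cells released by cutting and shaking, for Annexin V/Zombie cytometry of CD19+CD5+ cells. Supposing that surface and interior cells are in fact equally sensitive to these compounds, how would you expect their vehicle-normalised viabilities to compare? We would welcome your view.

Alvetex is a thin, highly porous sheet, and both inhibitors are small molecules. Could interior cells nevertheless be underdosed? Diffusion across 200 µm takes roughly minutes. Even if stromal packing and binding slowed it a hundredfold, equilibration would take hours against a three-day exposure, with the surrounding medium providing a reservoir. Both populations should therefore see essentially the same free concentration.

Interior cells may survive better at baseline or suffer more during recovery, but normalising each fraction to its own vehicle control largely accounts for that. Given equal sensitivity, I would expect closely similar normalised viabilities, with paired differences across the ten patients scattered around zero.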